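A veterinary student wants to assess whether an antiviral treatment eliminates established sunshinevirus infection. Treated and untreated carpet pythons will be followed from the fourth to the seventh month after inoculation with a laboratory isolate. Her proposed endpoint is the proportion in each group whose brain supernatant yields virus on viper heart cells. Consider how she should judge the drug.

Culture results arise when infectious virus in a particular specimen grows in cells, so they reflect the specimen chosen as well as the animal's infection.

**1. What would her endpoint show if the drug did nothing?**

Both groups would look negative. At this stage, the brain has the most consistent lesions but gives no virus in routine culture. A useless drug and an effective one would be indistinguishable.

**2. What should she culture instead?**

She should use liver and kidney at necropsy, pooled or apart, because they often yield virus. Beforehand, she should swab the mouth and cloaca weekly into 3 mL of sterile phosphate-buffered saline, identify high loads by quantitative PCR, and culture those fluids after 0.45 µm filtration. These yield virus even in some snakes whose organs later do not.

**3. Would negative cultures then prove a cure?**

No, because untreated infected snakes can also culture negative. She should sample both groups identically and judge the drug by differences in virus recovery and swab loads.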